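Counting bacteria-filled compartments in cultured cells is meant to measure how many infectious Anaplasma a sample holds. Compartments start discharging within a day, however, so a next-day count runs low unless a drug has stopped their release beforehand.

Blood tests for heart injury can also arrive too late. In dosed mice, markers may rise and return to normal before illness shows, probably because leakage subsides and they clear rapidly. Both measurements depend on evidence that doesn't stay put.

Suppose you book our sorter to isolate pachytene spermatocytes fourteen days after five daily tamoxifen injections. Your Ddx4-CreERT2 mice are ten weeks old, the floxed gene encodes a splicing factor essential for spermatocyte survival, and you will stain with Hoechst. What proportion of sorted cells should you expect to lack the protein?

Your evidence is also perishable, and a fortnight allows it to disappear. Deficient cells correspond to the discharged compartments and cleared markers. If they die without replacement, expect a small harvest dominated by cells that escaped deletion, even after efficient recombination. We can't predict the percentage.

Protein loss can take only days and needs no division, so negative cells may peak well before your booking. Having no way to hold them, we ask for pilot sections from days 0, 2, 4, 6 and 8 after dosing ends. Score protein staining and pachytene cells per tubule. Book the earliest day combining majority depletion with counts near those of tamoxifen-treated controls.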